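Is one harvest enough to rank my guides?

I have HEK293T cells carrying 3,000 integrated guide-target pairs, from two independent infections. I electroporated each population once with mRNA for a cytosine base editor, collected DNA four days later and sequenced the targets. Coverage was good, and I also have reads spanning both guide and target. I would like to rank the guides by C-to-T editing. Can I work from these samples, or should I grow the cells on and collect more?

Best answer: Your day 4 samples will do.

Harvest timing needs extra care when dividing cells express a cytosine editor constitutively. If making active editor is costly, cells with little activity can take over, so measured editing can fall and replicates can separate from about three weeks after infection. For those screens, you would plan around days 10–17, confirm a stable period with a time course and pool its reads.

You delivered a single dose of mRNA, however. The message and its protein decay within days, and you collected promptly. Your cells never spent weeks competing while making the editor, so that schedule does not apply.

Go ahead with the ordinary endpoint analysis. Keep guides with at least 100 reads in both samples, and divide C-to-T reads by total reads at each target cytosine. Check that the two infections agree, then merge their counts. Because lentiviral recombination separates some guides from their targets, divide each edited fraction by that guide's correctly paired fraction, which your spanning reads provide. Rank the guides on those values.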